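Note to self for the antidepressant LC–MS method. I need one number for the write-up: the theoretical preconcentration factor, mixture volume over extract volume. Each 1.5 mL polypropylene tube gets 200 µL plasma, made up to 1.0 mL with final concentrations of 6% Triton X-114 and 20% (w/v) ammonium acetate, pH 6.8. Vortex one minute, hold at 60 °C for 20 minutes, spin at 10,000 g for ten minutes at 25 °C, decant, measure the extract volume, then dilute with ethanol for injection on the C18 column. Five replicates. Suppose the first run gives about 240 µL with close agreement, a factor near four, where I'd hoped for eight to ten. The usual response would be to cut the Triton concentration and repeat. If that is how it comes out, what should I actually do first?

My factor is 1,000 over 240, about 4.2. Each tube contains roughly 60 µL of Triton, so about three quarters of the extract is something else. Cutting the detergent should help if that is water held in a properly separated phase, but close replicates only tell me that whatever happens is reproducible.

Ethanol comes after the measurement, so it can't contribute, and a film on the polypropylene wouldn't explain an extra 120 µL or so. Heating may denature plasma protein, about 14 mg at a typical 70 mg/mL, which could add bulk but is unlikely to be the whole excess. Spinning at 25 °C is close to the usual cloud point of Triton X-114, although this much salt should lower that point and preserve two phases.

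The salt also makes the water denser. Using typical values, 20% ammonium acetate is around 1.04 g/mL, slightly more with plasma, while Triton X-114 is about 1.05. That leaves almost no density difference for the centrifuge to work on. The detergent phase could settle loosely, stay partly suspended or even float. My 240 µL might then be whatever survives decanting, including trapped aqueous liquid. Less Triton wouldn't correct that, and could give me a better-looking factor while I pour away extract.

I can't establish a density match from approximate values, and 240 µL could still be a real hydrated phase. I'm confident the risk deserves a quick test, though only moderately sure it explains the volume.

I'll first keep Triton at 6% and run the present mixture beside one with 10% ammonium acetate, examining the position, sharpness and volume of each layer before decanting. If less salt gives a smaller, compact bottom phase under clear liquid, I'll adopt it and remeasure. If the original already separates cleanly at 240 µL, then 4.2 is the honest factor, and cutting Triton is the way to raise it.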